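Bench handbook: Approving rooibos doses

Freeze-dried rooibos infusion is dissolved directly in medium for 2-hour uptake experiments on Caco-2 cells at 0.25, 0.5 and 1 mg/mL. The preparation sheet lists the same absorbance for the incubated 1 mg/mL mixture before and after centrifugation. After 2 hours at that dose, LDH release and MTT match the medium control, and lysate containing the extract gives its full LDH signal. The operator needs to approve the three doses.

1. Consider solubility first, because a top dose can hide damage at lower ones when an extract precipitates, typically on dilution from ethanol. This water extract loses nothing on spinning, so smaller doses simply mean less exposure.
2. Approve all three doses for 2 hours. The highest caused no leakage and did not suppress the assay, so the usual inference is reasonable and an extended dilution series is unnecessary.
3. Proceed with uptake as planned, taking the routine LDH sample from those wells, since uptake values depend on intact membranes.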